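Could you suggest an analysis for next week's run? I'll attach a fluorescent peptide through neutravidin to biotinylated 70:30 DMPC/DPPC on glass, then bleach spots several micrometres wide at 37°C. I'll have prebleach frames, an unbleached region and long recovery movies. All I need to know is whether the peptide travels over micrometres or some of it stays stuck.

Ordinary photobleaching analysis will do. Complete recovery misleads when it is taken to mean a single phase, or diffusion as fast as on a fully fluid bilayer. You are asking only about an immobile pool, which recovery measures whether or not nanoscale features exist.

Subtract background and correct for fading using the unbleached region. Once the curve levels off, calculate mobile fraction as (final − postbleach)/(prebleach − postbleach), and repeat across spots. If it equals one within scatter, report long-range mobility with no detectable stuck pool. Otherwise, report the remainder as immobile over your recording time.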